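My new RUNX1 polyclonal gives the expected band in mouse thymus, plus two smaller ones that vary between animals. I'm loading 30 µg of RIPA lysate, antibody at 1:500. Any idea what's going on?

My best bet is partial degradation during harvest or lysis, since the bands vary between animals. Your loading and dilution are reasonable. In order of likelihood, I'd consider these causes:

1. Proteolysis is clipping RUNX1, especially if the main band weakens as the small ones strengthen. Snap-freeze each thymus immediately, lyse in ice-cold RIPA with fresh inhibitors and EDTA, and spin promptly.
2. The bands are isoforms or cross-reacting RUNX3, whose levels shift with thymocyte composition. Compare animals matched for age and sex, and check which region was used as the immunogen.
3. Your secondary is detecting mouse immunoglobulin from residual blood, particularly if a band sits near 25 kDa. Rinse the tissue and use a cross-adsorbed secondary.

To tell these apart, split a fresh thymus. Homogenise half straight into hot 2% SDS buffer, heat at 95°C for five minutes and sonicate. Process the other half as usual, then run both with a duplicate strip for secondary only. Bands that disappear in hot SDS point to degradation, while bands on the control strip come from the secondary.

If they survive hot lysis and need the primary, try a knockout-validated RUNX1 monoclonal against another region, or Runx1-deficient lysate. Peptide blocking won't settle it, because it also removes cross-reacting bands. Until you know, be cautious about comparing main band intensities between animals.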